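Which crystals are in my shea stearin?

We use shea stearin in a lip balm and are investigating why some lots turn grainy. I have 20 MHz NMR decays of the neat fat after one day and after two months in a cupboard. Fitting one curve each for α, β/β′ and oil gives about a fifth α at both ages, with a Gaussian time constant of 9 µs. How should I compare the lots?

Start by questioning that α. A Gaussian at 8–10 µs is a warning that it may be mopping up stable-crystal signal which a lone sinc cannot match.

Acquire roughly 100 µs of FID and continue with a CPMG train until the oil has decayed. Then solve for non-negative amplitudes across these fixed sets:

- Represent α by 20 Gaussians, exp[−½(t/T)²], confined to 11–13 µs.
- Represent β/β′ by 40 curves, exp[−½(Bt)²]·sin(At)/(At), covering A = 0.145–0.190 rad/µs, plus 100 exponentials covering 17–45 µs.
- Use 100 exponentials each for semisolid (50 µs–2 ms) and oil (2 ms–1.2 s).

Space the exponentials logarithmically and the others linearly. Tune B on a well-tempered specimen, starting around 0.060–0.067 µs⁻¹, and freeze it. Compare lots by each group's share of total amplitude, pooling both β/β′ sets and listing semisolid separately.

These windows come from cocoa butter, so check some shea samples by X-ray diffraction. A few percent of apparent α may still be spurious. If the graininess involves β′ turning into β, this analysis cannot see that change.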